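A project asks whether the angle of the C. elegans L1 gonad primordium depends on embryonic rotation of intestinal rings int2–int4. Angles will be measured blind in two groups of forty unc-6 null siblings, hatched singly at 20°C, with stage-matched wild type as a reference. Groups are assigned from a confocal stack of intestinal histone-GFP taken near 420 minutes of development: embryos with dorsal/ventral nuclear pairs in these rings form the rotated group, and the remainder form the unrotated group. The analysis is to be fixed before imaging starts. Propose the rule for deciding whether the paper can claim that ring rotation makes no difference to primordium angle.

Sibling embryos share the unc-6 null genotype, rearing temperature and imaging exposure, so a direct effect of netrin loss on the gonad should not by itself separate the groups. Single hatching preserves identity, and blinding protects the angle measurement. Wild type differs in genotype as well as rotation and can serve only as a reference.

Everything then rests on the two mutant groups differing in rotation. They are sorted by nuclei, whereas the claim concerns the arrangement of cells, whose outlines histone-GFP does not show. Nuclei can move inside cells, and agreement between the two in wild type would not guarantee agreement in a mutant. Any such error would make the groups more alike and favour the very claim being tested.

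The size of that error cannot be worked out from the design. Limited experimental evidence from membrane imaging indicates that nuclei can lie dorsal and ventral in rings that never turned, and that complete rotation can be nearly absent in unc-6 nulls. There is a real risk of comparing forty unrotated animals with forty more.

The rule should require groups assigned from labelled membranes, with a ring called rotated only when both boundaries have shifted the same way to leave one cell dorsal and one ventral. A small first batch will show whether such mutants can be collected. If they can, the claim requires the confidence interval for the angle difference to fall within a prespecified margin. Otherwise the paper should make no claim.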